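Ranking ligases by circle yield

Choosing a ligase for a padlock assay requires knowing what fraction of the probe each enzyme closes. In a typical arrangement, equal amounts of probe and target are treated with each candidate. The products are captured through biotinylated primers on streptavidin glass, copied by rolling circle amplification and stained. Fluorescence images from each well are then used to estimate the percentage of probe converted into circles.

Make the amplification mixture 15% in PEG 4000, using 15 µl of a 50% solution per 50 µl. This brings the readout close to one bright, round spot for every captured circle. With standard buffer alone, products lie spread out as weak patches with multiple peaks. Many escape detection and some are split, so an efficient ligase can appear poor. Compaction oligonucleotides are far less effective and add nothing useful to PEG.

Amplify for two hours at 37 °C in a sealed, humidified chamber, wash twice, stain, and photograph three or more fields at 20×. Then calculate as follows.

Total spots = mean spots per field × well area ÷ field area.

Fraction ligated = total spots ÷ (capture fraction × probe molecules applied).

The capture fraction is usually about one half. Determine it as (input circles − unbound circles) ÷ input circles, using digital PCR across the ligation junction. Dilute samples to roughly 1 fM to 10 pM circles, since crowded spots merge. Because the recommended concentration is established for only one kind of slide, test 0, 10, 15 and 20% PEG on any other.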